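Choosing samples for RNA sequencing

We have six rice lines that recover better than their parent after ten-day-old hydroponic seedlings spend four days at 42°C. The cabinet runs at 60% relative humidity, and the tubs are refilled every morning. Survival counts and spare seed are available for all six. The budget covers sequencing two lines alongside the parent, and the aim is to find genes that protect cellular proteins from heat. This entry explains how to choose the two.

The usual choice is the two best survivors, but they may simply be best at conserving water. Shoots can dry fatally above a full tub when transpiration exceeds uptake, so you could spend the budget studying a stomatal trait.

1. Rescreen all lines and the parent at both 60% and near-saturated humidity, keeping the tubs filled. Humid air limits water loss and should raise survival despite reducing leaf cooling.
2. Pilot three and four days, because complete death or survival conceals differences. Then run three independent experiments with about 50 seedlings per group, scoring after ten days of recovery.
3. Follow leaf relative water content for at least 36 hours, since lines may take a day to diverge. Use 100 × (fresh − dry weight)/(turgid − dry weight), soaking leaves overnight for turgid weight.
4. Log leaf and solution temperatures to detect unequal heating.
5. Choose lines whose advantage persists near saturation, because this suggests protection beyond water retention. Include RNA samples from the first half hour of heating to catch early heat shock protein induction.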